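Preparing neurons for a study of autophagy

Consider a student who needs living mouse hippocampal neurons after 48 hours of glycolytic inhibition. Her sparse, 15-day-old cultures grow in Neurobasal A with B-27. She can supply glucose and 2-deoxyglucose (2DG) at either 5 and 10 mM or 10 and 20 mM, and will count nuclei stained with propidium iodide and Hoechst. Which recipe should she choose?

The stronger recipe is the better starting point. It leaves survival at control levels, whereas dilution at the same ratio increases death, although the evidence is too thin to set a boundary. Healthy cells in reduced glucose alone do not prove a mixture safe.

She should compare 10/20 mM with normal medium and an equal-glucose control substituting mannitol for 2DG, dividing propidium iodide-positive by Hoechst-positive nuclei through 96 hours. Lower NADH/NAD+ than in the mannitol control after two hours indirectly confirms inhibition. With that sign and control-level survival, she should use 10/20 mM.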